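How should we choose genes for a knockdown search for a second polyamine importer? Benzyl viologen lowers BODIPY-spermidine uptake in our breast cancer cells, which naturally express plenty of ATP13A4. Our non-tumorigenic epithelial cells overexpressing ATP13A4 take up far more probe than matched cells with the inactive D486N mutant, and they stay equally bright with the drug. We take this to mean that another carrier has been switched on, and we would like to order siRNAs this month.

Hold the order, because these data do not require a second carrier. Benzyl viologen can behave exactly this way, inhibiting endogenous uptake in one line and missing uptake driven by added ATP13A4 in another. It might act on an earlier, cell-type-specific entry step, though that is unproven. Meanwhile, your mutant already indicates that the extra signal needs working ATP13A4.

Repeat the assay with MGBG, or methylglyoxal bis(guanylhydrazone), which resembles spermidine and competes with it. Incubate parental, wild-type and D486N cells with 10 µM MGBG or vehicle for half an hour. Add 1 µM BODIPY-spermidine, wash after two hours, and record background-subtracted means. Divide the wild-type-minus-mutant gap with MGBG by the same gap with vehicle, then subtract that ratio from one to get the fraction blocked. Monitor survival, and avoid substituting excess unlabeled spermidine, which can kill overexpressers.

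A shrinking gap with steady controls would fit ATP13A4-driven uptake, although MGBG alone cannot identify the transporter. Leftover fluorescence would not justify the search either, since competition can be incomplete.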